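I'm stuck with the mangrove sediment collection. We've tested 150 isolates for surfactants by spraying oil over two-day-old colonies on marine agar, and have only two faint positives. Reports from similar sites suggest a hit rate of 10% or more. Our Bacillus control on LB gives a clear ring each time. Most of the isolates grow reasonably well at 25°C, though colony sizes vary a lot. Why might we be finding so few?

My best bet is that the screen is missing producers. Two days at 25°C is early, since many surfactants accumulate in stationary phase, and marine agar offers little carbon. Its salts may also suppress halos, which your LB control wouldn't reveal.

Spot the control, both faint positives and a dozen negatives onto marine agar with and without 1% glycerol or glucose. Spray separate plates on days two, five and seven, including the control on LB. Later halos point to timing, and supplement-dependent ones to carbon. A control that grows on both media but only works on LB implicates marine agar.

Halos may also miss poorly soluble surfactants that stay near the colony. To check, vortex unsprayed colonies in 500 µl water each and see whether 20 µl drops spread further on Parafilm than a known nonproducer's.

Rescreen under the best condition. If plates remain faint, test supernatants from week-old broths by oil spreading. Published rates often follow oil enrichment or count any positive assay, so yours may really be lower.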